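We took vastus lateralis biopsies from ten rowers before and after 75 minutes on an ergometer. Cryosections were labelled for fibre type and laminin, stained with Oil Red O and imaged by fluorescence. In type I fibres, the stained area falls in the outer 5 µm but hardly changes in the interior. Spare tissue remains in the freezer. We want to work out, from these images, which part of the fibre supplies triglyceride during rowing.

Stain spare sections with BODIPY 493/503 before assigning fuel use to either region. The reason follows from what an image contains:

Stained area = droplet area − missed droplet area + other stained material.

A fall in staining equals a fall in droplet area only if the last two terms cancel or stay constant. Oil Red O may miss half the droplets or more, possibly because its background hides them, and it may stain membrane lipids near the edge. Extra edge signal makes storage look peripheral, while central droplets that were never visible can be consumed unnoticed. Widespread depletion can thus appear confined to the rim. Averaging over rowers preserves this error, because every section shares it.

The remedy is to change how droplets are detected:

1. Mount each rower's paired cryosections on one slide. Fix them, label fibre type and laminin, and apply BODIPY for 20 minutes in darkness.
2. Excite at 488 nm and report the emission window. Collecting 570–650 nm, above the green peak, is intended to favour triglyceride.
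3. Image within about a day, since droplet counts can decline even while stained area holds.
4. Separate the centre from peripheral bands of both 2 and 5 µm. The narrower band may better represent subsarcolemmal lipid.
5. With uniform thresholds, calculate 100 × stained area / region area, along with droplet density and size.
6. Begin with at least 13 fibres per type per biopsy, refining that number by subsampling a larger pilot set.
7. Remeasure the same fibres in serial sections, and check that the effect exceeds 100 × SD / mean.
8. Test the region-by-time interaction.

If the centre also loses lipid, abandon the rim-only interpretation. The evidence favouring BODIPY is limited and does not prove it unbiased, so electron microscopy is a valuable independent check.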